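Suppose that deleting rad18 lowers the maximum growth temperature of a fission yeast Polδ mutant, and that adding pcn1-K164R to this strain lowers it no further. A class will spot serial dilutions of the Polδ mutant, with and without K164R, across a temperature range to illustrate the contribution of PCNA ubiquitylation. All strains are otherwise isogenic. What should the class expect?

Background differences often confuse temperature tests, but these strains are isogenic. The design also uses one substitution to represent one lost function, which exaggerates that function if other damage contributes to the readout. K164R can slow bulk replication and lower bound Polε where loss of the ubiquitin ligase Rad18 does not, probably by impairing PCNA itself. Findings vary, so those two readouts need checking against rad18Δ.

For that problem to operate here, K164R would have to worsen growth even after ubiquitylation was gone. It adds nothing to rad18Δ, so the ordinary reading holds.

The class should spot the two strains as planned, expect the K164R derivative to fail at a lower temperature, and attribute the difference to lost ubiquitylation.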